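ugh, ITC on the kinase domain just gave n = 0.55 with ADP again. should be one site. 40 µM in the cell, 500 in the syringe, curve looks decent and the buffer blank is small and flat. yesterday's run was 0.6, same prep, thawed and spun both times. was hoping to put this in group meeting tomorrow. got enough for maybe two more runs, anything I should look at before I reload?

My bet is that you have less binding-competent protein than you think. Before reloading:

1. Remeasure A280 after spinning, using this construct's extinction coefficient. If it's really 22 to 24 µM, just refit.
2. Check A260/A280. Much above 0.6 suggests carried-over nucleotide or nucleic acid, which inflates A280 and may block sites. Dialyse or repurify.
3. Check the ADP at 259 nm (15,400 M⁻¹ cm⁻¹), since an overstrength stock lowers n.
4. If those pass, gel filter to remove soluble aggregates and run fresh monomer with buffer-matched ADP, keeping one run spare.

If n stays low, part of the prep is probably inactive. With the ADP concentration verified and n floating, Kd and ΔH should still hold, so show them tomorrow with that caveat.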